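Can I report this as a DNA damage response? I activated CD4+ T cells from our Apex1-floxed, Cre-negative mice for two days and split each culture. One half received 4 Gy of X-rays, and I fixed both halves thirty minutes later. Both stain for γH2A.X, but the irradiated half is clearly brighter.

Best answer: Yes. This stain can mislead when proliferating T cells lose Apex1, because signal may fall as cycling slows and uncut abasic sites accumulate. Reports on that conflict, so test it directly if you ever delete the gene.

Your mice have no Cre, so both halves retain Apex1, and X-rays break DNA directly. Read the increase as usual. For each mouse, divide the irradiated median intensity by the untreated median, using live single cells. A ratio above one reflects radiation-induced signaling. Staining in the untreated half is normal after activation.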